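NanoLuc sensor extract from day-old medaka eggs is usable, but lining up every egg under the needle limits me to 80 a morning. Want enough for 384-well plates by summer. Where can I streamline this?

Stop lining up the cell and inject into the yolk, using an ef1αA-driven plasmid. The usual rule of hitting the cell matters for expression in the embryo, but a whole-egg extract also captures protein made outside it. Also check how far your extract dilutes, because NanoLuc is bright enough that 80 eggs may already supply several plates.

1. Get more from each egg. Put the sensor under ef1αA in a Ds plasmid, and inject 2 to 4 nL at 10 ng/µL with 100 ng/µL Ac transposase mRNA. Keep at 28 °C and homogenize at one day, yolk included. This can roughly triple the yield over cytoplasmic injection, whereas β-actin plasmid and mRNA gain little or nothing in yolk. Fewer eggs survive, so inject a quarter extra. The gain may differ for your sensor, so first compare activity and sensor response at both sites.

2. Cast troughs about 0.9 to 1 mm wide in 1.5% agarose, using a bought or printed mould. Remove the attachment filaments by rolling the eggs on wet, fine sandpaper, then press them in as rows, facing any way, and move the dish along under a fixed needle. A few hundred per morning is a reasonable target with practice.

3. Titrate the extract. Run threefold dilutions in white, low-volume 384-well plates, in buffer with 0.1% BSA. Choose the most dilute extract that preserves the sensor response and gives a Z′ above 0.5. At 10 µL per well, allow 5 mL per plate, so a tenth of an egg per well would take 50 eggs.

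4. Widen the injection window. Separate the sexes overnight, pair them in staggered groups, and hold eggs in ice-cold Yamamoto's or Ringer's solution to delay cleavage. Have several needles loaded and, if possible, a helper collecting and cleaning.

5. Bank the material. Once you have checked that the sensor response survives a thaw, freeze each day's harvest at −80 °C. Pool everything into one lot of single-use aliquots so that all plates match.

For ongoing screening, start a Tol2 or I-SceI transgenic line now, injecting the cell for this, to eliminate injections. Allow about six months for carrier females, so keep banking meanwhile. If the sensor doesn't need anything specific to the embryo, try HEK293 lysate or cell-free expression, which could cover the whole screen within weeks.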